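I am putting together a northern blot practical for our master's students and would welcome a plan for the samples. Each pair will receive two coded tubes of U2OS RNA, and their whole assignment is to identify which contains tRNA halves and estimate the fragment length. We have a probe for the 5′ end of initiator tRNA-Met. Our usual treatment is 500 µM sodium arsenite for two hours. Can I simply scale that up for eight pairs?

Yes, scale up your usual treatment. I would steer you toward menadione if the class had to show that oxidation caused the cutting, since arsenite's effect persists in the antioxidant N-acetylcysteine. Your students are only detecting and sizing fragments, and halves made with arsenite serve perfectly well for that.

Grow enough cells for eight treated and eight untreated samples, plus a rehearsal and some spares. Expose half the dishes to 500 µM arsenite for two hours, handling the compound and its hazardous waste yourself. Extract the RNA, pool it by condition, and freeze equal amounts in the coded tubes.

Have each pair run both samples beside a small RNA ladder on a urea polyacrylamide gel, then transfer and probe. Tell them that nearly all the tRNA will stay full length, so they should look for a faint band at a little under half that size.

Not every lab sees the same response, so blot one pair of tubes beforehand. That will confirm that the samples can be told apart and give you an exposure time.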